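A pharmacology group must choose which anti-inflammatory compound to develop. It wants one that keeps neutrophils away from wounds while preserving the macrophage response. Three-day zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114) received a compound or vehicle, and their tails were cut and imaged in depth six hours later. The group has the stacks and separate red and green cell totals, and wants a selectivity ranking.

The ranking depends on which cells generate each total. Let R denote macrophages, G neutrophils that are only green, and D neutrophils that also express the gl23 reporter. Then:

Red total = R + D

Green total = G + D

An ideal compound removes G and D from the wound while preserving R. Its apparent macrophage retention is nevertheless R/(R + D). With an illustrative vehicle mixture of R = 40, G = 46 and D = 14, that is 74%, so perfect selectivity gets penalized.

Recover D from the stacks. Set thresholds and check bleed-through with single-transgenic siblings, fix the wound region, and identify cells uniformly filled with both colors in individual slices. Overlapping neighbors and green inclusions do not qualify. Subtract D from each larva's red total, leaving green unchanged. Rank compounds by suppression of G + D and preservation of R relative to vehicle.

Expect D/(R + G + D) around 14% in controls, versus around 2% with color-swapped reporters. These values are provisional, so measure every group, and verify the winner with a csf1r reporter, excluding pigment cells.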